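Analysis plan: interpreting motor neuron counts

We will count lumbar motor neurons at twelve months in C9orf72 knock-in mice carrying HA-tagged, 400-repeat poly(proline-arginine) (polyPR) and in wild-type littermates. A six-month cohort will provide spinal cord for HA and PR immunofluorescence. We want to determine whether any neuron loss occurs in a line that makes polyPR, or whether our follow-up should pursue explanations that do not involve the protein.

A quick reading of blank sections would wrongly conclude that neurons die without polyPR. This design can produce the protein and neuron loss while evading both stains, for reasons not yet resolved.

We will therefore sonicate unfixed cord in RIPA with 2% SDS and inhibitors, then test cleared lysate by sandwich immunoassay with anti-PR PR32B3, against wild-type and poly(glycine-arginine) controls. Detection will establish presence, though not the cause of cell death. If lysate alone is positive, we will report polyPR as expressed with unknown localization and retain it as a candidate cause.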